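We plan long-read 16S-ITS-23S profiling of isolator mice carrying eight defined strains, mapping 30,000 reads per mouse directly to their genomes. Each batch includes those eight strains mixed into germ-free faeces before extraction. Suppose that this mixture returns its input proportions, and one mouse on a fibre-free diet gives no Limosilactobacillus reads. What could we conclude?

Most people would worry that denoising had erased a few rare reads, but you map reads directly.

Your inference does resemble a risky one, in which absence is read from a copied mixture. If one member is recovered much worse than the others, its zero means little. Long-read 16S-ITS-23S profiling can, for unknown reasons, miss a genus at 10% or more while detecting it elsewhere, so depth and other positives alone justify no ceiling. Labs differ on this, and each needs to check its own recovery.

Your batch mixture is that check. It takes the very strains in your mice through the whole process, in faeces, and their proportions survive. Relative recovery is therefore about one.

Use the ordinary sampling bound of 3/N. With 30,000 reads, report that Limosilactobacillus was not detected in that sample, with an approximate 95% upper limit of 0.01% of ribosomal operon copies.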